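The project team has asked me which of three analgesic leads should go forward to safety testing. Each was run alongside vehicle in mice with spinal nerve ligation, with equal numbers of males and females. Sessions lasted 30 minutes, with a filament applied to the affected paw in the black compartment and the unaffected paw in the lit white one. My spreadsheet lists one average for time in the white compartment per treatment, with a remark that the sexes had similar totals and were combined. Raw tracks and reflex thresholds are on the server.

What catches my eye is that the sexes were combined because their totals matched. A mouse that starts deep in the dark and learns to leave can have the same total as one that never changes. This task can work in males and fail in females, and if it did here, every lead's effect is cut roughly in half. We could discard a good compound as weak or wrongly label it male-specific.

I'll go back to the tracks and draw each mouse's percent time in light across six separate five-minute intervals, grouped by sex and treatment. Last interval minus first gives me its shift. I'll also run a mixed model for repeated measures, crossing treatment, sex and interval. If the time course depends on sex, that counts against merging. If the term is not significant, these groups may simply be too small.

The ranking really rests on the vehicle animals. For males and then females, I need an overall preference for dark together with a growing move into light. I'll look at the average shift, its confidence limits and how many mice go up. Only two passing, similar sexes get merged. A sex that fails still appears in my report, with all three leads marked inconclusive for it.

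Using the animals for which the task worked, I'll estimate each lead's shift minus vehicle's, with confidence limits. More negative means less avoidance, though I'll need direct comparisons between leads before naming a winner. A sedative could top that ranking, so I'll review crossings, allowing for their link with time in light. Reflex thresholds will tell me whether sensory analgesia might contribute, and whether a failing sex still got some relief.

There is little evidence on how often females fail or why, so I won't presume it or exclude them. If it happened, I'll request a pilot with more frequent stimulation, shams and unstimulated controls, then a retest sized from its spread.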